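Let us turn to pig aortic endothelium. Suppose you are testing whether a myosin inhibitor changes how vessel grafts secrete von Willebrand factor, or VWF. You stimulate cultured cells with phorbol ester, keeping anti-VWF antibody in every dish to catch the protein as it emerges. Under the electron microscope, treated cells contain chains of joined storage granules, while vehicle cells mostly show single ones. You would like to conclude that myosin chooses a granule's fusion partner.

You might think the antibody cancels out, since every dish had it. But it traps cargo, and your inhibitor may slow cargo expulsion too. With actin disruption, that pairing can turn roughly one cumulative event in ten into one in two, although either alone does little. Nor does staying open explain the chains, because actin disruption alone holds granules open for minutes while their neighbours stay separate. Trapped cargo probably stalls clathrin-mediated retrieval, leaving fusion machinery in place.

So set up four groups: inhibitor and vehicle, each stimulated with and without antibody. Fix them, then label external VWF with antibody and 10 nm gold, without permeabilising. In serial sections, score the fraction of fused granules clearly touching another.

Inhibitor minus vehicle without antibody gives the drug's own effect. The same difference with antibody, minus that effect, gives the interaction. If the chains need antibody, read them as obstructed release.

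The evidence comes from one cell type and one stimulus, so your four groups must establish whether pig cells behave this way.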